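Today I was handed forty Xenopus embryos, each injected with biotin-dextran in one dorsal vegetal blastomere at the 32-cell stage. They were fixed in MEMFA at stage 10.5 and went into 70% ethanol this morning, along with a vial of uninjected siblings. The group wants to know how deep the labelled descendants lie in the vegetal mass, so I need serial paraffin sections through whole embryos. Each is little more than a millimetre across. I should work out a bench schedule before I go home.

My first instinct is half an hour in xylene, since the embryos are tiny and I was taught that long exposure makes tissue brittle. But these are packed with yolk, and for such stages overnight clearing is reported to give better sections. Perhaps yolk releases alcohol slowly, and whatever remains keeps the wax out. That explanation is untested, but I should not let diameter set the time.

So they will finish their 24 hours in 70% ethanol. Late tomorrow I will give them an hour in absolute ethanol and an hour in absolute isopropanol, then **leave them in pure xylene for 12–16 hours** at room temperature. Next morning they get one hour in paraffin at 65°C, and I will embed and cut at 8–10 μm. Biotin-dextran stays detectable through this.

The advice rests on qualitative experience, so the siblings go first while the injected embryos wait. I want to see the vegetal yolk in place and the blastocoel roof whole. If the centres drop out, I will suspect incomplete dehydration, clearing or infiltration before I shorten the xylene.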